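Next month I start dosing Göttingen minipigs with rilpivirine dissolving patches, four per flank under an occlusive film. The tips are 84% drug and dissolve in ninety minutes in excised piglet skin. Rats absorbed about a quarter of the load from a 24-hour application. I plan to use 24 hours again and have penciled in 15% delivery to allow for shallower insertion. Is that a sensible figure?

You could get less than 1%. Living minipig skin can take days to dissolve such drug-rich, poorly soluble tips, despite success in rats and excised skin, and attached tips come off with the patch. Before committing to a figure, compare 24, 48 and 72 hours on live animals. Check the needles microscopically, assay remaining drug and measure plasma before and after removal. Keep the briefest tolerated wear giving vanished tips, a residual plateau and continuing exposure. A second day may raise delivery manyfold, but data are sparse, so confirm it yourself.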